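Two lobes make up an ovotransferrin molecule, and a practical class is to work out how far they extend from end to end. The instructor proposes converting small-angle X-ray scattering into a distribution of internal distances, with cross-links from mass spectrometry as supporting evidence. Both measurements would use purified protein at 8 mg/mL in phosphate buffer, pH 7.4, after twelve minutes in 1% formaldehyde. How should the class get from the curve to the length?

The telling detail is the 1% formaldehyde, a dose meant for cells that aggregates purified ovotransferrin within ten minutes.

To see the consequence, let p(r) describe how often two points in a particle lie a distance r apart. Each pair contributes sin(qr)/(qr) at scattering vector q, so I(q) = 4π∫p(r)[sin(qr)/(qr)]dr. Inverting the curve recovers p(r), and the distance where it finally reaches zero is the particle's length.

In an aggregate, pairs also span different molecules. They extend p(r), and the class would report the length of a cluster. Cross-links sample only short distances, so most can still agree with the known structure.

The calculation therefore needs a linker that leaves p(r) alone. Use bis(sulfosuccinimidyl)suberate (BS³), which at 1 mM preserves ovotransferrin's scattering at this concentration. Prepare it fresh in the phosphate buffer, incubate for 30 minutes, and stop with 20 mM Tris-HCl at pH 8. Have the class confirm that the buffer-subtracted curve follows that of untreated protein, especially below q ≈ 0.5 nm⁻¹, then invert it and read off the length.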